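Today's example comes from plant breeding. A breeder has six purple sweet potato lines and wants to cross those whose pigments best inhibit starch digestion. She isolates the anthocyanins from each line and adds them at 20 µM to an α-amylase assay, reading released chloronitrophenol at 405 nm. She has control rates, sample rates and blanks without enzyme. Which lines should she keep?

Color can overstate how much product forms. With black carrot anthocyanins, even HPLC isolates, the excess can survive blank subtraction and conceal inhibition. Evidence is mixed and sweet potato may differ, so check every null calorimetrically before ranking.

Deliver one enzyme injection, reaching 5 nM, into 1 mM substrate at 37 °C, and record until heat production ends. Run 0, 20 and 100 µM pigment. Rate equals initial substrate concentration times baseline-corrected power, divided by total heat. Should heat alone expose inhibition at 20 µM, order the lines by calorimetry.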